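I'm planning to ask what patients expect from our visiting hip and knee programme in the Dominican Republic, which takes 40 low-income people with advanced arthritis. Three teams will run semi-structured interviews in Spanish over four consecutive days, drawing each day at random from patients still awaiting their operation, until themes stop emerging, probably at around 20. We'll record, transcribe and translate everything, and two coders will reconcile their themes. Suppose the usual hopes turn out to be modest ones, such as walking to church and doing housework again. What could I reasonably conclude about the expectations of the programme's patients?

I first want to know how the people interviewed might differ from the full forty. Each day's draw is random, but the pool shrinks as operations proceed, so patients scheduled late have more chances of selection. If the surgeons put younger people or men first, that imbalance would carry into the sample, and randomising within each day would not cancel it. Yet to reverse the finding, scheduling would have to track ambition closely, and the missed patients would need quite different hopes. With half the programme interviewed, all of them on low incomes and living with advanced arthritis, I think that unlikely. A modest age or sex imbalance might change how often housework comes up relative to paid work, and comparing the sample with the programme roster would show whether one exists.

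I also wonder whether people about to receive donated surgery might avoid sounding demanding. That could soften their answers, but walking to church and keeping house are specific, credible goals for someone who can barely walk. Asking separately what they hope for and what they think will happen would help, and I doubt politeness would create the whole pattern.

I would therefore conclude that this programme's patients commonly hope to regain everyday function and their household, religious and social roles. Those goals may represent a large recovery to them, so I would not equate them with low confidence in surgery. I would report them as the prevailing preoperative themes, without claiming precise percentages or extending them to all Dominicans with arthritis.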